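Retinal OFF starburst cells look normal in mice whose Sema6a gene is interrupted by a trapping cassette. Delete the gene, and their branches shrink. The trap probably lets through enough function for these cells, making them seem independent of a gene they need.

A response satisfied by very little cannot distinguish reduced from normal.

**Worked case**

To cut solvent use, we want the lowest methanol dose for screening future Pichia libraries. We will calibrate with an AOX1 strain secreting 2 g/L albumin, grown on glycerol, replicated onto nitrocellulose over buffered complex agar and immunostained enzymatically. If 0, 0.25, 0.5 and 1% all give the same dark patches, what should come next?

This calibration treats the bottom of a series as absence, when a remnant may already satisfy the readout. The uninduced promoter resembles the trap, and the stain resembles the spared cells, since partial derepression probably supplies enough albumin to saturate it. We might declare methanol unnecessary and then miss every weak clone.

The available evidence, which is scant, indicates that strong secretors can stain fully from 0 to 1%, so finer dilutions of methanol will achieve nothing. Recalibrate with a weak secretor resembling the library, concentrating doses between 0.01 and 0.3%. Let an empty-vector strain define the blank, and isolate the methanol-free plates. Staining should emerge around 0.05%, with 0.2–0.3% a likely working dose.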